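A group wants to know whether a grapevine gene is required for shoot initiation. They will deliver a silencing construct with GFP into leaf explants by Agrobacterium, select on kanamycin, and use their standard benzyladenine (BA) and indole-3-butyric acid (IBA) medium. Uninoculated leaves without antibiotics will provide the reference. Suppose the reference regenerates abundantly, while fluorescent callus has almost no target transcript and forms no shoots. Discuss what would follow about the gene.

Model answer: Incomplete silencing is the customary objection, but the near absence of transcript would meet it.

The difficulty is that the assay is known to work only in material that bypasses the experimental procedure. A procedure can itself alter the conditions needed for a response, and the resulting failure is then credited to the factor being studied. Here the silenced cells also experience infection and selection. Grapevine tissue with that history can fail to form shoots on a medium excellent for untouched leaves, even with no gene silenced. Why is unknown. The comparison would thus tend to exaggerate the gene's role, and could make a dispensable gene seem essential.

The group needs a control vector carrying GFP without the silencing insert, and a medium on which that control makes shoots. If the standard one fails, they should screen afresh on control-inoculated explants under kanamycin, varying which auxin is used as well as how much. Increasing IBA does not rescue one cultivar that responds to indole-3-acetic acid (IAA), seemingly best near 0.4 mg/L with 2.5 mg/L BA. As those doses are weakly established, they should test each auxin at every 0.1 mg/L from 0.1 to 0.5, with 1.5–3.0 mg/L BA, maintaining each mixture from preculture through shoot formation. They should then compare both constructs on the medium giving most independent fluorescent shoots, using several hundred explants each.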